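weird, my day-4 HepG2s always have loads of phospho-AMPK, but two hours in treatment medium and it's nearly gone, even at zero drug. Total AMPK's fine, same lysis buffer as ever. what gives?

You're most likely just feeding them. By day 4, HepG2s have run down their glucose, which activates AMPK, and fresh treatment medium switches it off again.

To confirm, lyse these together after two hours:

1. Leave one well untouched as your baseline.
2. Give one fresh medium, which should lose the signal.
3. Remove and return one well's spent medium to test handling.
4. Spike 10 mM glucose into another. A drop implicates glucose, while no drop points to serum, other nutrients or pH.

To keep the high baseline, add concentrated drug straight into the existing medium. If you're testing an activator, refeed two hours before dosing, since a low baseline helps. Either way, lyse quickly, because slow washes and pelleting can activate AMPK.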